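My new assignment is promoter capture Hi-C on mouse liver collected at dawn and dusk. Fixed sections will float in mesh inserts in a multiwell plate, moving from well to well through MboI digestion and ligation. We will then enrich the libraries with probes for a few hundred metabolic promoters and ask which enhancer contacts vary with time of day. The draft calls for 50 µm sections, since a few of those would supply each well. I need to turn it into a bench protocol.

The change that counts most is setting the vibratome to 8–10 µm. MboI digests floating sections of fixed mouse liver poorly when they are much over 10 µm, and the inserts still leave it working inside tissue. Capture can only enrich junctions that already exist, so the probes will not rescue a weak digest. I will get my input by pooling more sections.

My working order will be as follows.

1. I will fix small blocks for 4 h at 17°C in 1% paraformaldehyde and quench with glycine. I must not rush the dusk collection, because liver fixed for less than 3 h is too soft to cut well.
2. I will cut the 8–10 µm sections in ice-cold PBS and distribute similar amounts to the wells.
3. I will lyse them for 20 min on ice in buffer with 0.2% Tween-20.
4. I will hold them in 1.2% SDS at 65°C for the entire hour. Thin sections tolerate this, and shortening it worsens digestion.
5. I will move them into 1% Triton X-100 for 15 min at 37°C.
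6. I will digest with MboI overnight at 37°C, keeping some material without enzyme and sampling the digest afterward.
7. I will fill in with biotin for 2 h at 37°C, then ligate for 8 h at 25°C. These two long incubations together improve ligation.
8. I will de-crosslink the control, digested and ligated samples and run them side by side. Digestion should shift the DNA down into a smear, and ligation should bring it back to a sharp high-molecular-weight band.

Any staining or microdissection would come next, but I am using whole sections, so I can proceed to DNA purification, library preparation and capture.

I will not substitute a micrococcal nuclease check, which would look good even at 50 µm. I am changing the draft to 8–10 µm and spending probes on samples with good MboI digestion and ligation.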